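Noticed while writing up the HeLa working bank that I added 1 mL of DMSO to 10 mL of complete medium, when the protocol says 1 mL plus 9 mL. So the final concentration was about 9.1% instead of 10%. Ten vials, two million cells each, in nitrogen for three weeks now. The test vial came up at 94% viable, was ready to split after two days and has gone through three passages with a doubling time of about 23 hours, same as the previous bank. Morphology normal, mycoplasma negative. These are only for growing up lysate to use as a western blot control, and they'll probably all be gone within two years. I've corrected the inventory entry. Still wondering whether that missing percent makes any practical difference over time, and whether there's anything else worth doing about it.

No, the missing percent makes no practical difference. HeLa cells are routinely frozen in 5 to 10% DMSO, so 9.1% is comfortably within range, and your test vial's viability and normal growth confirm that it worked.

It won't become a problem over time either. DMSO protects cells mainly during freezing and thawing, and vials kept below about minus 135°C are stable for far longer than two years. Correcting the inventory was all that needed doing, so use the bank as planned.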